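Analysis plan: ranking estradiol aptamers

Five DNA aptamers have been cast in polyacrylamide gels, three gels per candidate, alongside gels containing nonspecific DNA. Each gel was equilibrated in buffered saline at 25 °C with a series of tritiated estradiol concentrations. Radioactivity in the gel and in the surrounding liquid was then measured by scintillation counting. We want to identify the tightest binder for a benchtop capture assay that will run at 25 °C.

Most analysts would begin by fitting one binding curve per candidate and ranking the dissociation constants, and that is what we will do.

A ranking at one temperature can mislead when the signal depends on the aptamer changing shape, as in an electrochemical transistor. Temperature can apparently alter that refolding enough to erase or reverse the signal while binding continues. Our data, however, are counts of the estradiol itself. A bound molecule is counted whether or not the DNA moved to receive it, so no additional temperature series is needed.

We will convert counts to amounts after correcting for background and quenching. The liquid gives the free concentration c. Specific binding B is the amount in the aptamer gel minus the amount in a nonspecific DNA gel at the same c. We will fit B = Bmax·c/(KD + c) for each replicate, check that the curves approach saturation, and report KD with confidence intervals. The lowest KD wins, with indistinguishable candidates reported as tied. Flat curves will be read as no detectable binding under these conditions.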